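Measuring phosphorylation of the signalling protein STAT6 is meant to rank donors' B cells by responsiveness to the cytokine IL-13. However, a truncated receptor triggers this signal while suppressing later responses, so poor responders can rank highly.

Similarly, DNA surviving cold salt washes is counted as loaded into the protein ring cohesin, although an unfinished intermediate also holds it. Both tests give full credit for a partly completed process.

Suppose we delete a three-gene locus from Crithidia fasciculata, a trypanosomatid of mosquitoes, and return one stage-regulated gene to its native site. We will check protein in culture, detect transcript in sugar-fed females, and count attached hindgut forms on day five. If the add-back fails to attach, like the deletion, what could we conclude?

Transcript, like phosphorylation or wash-resistant DNA, can appear without the process finishing. Here, finishing means having protein in the mosquito. Leishmania add-backs can pass both proposed checks yet lack detectable protein in their insect, for unknown reasons. In Crithidia that is only a suspicion, but "not sufficient" could dismiss a protein that was never supplied.

We could conclude only that this construct did not rescue. To go further, stain gut-derived cells for the protein beside wild type and an intact whole-locus add-back, taking background from the deletion. Compare stages matched by morphology. If the whole locus rescues and the single gene is properly expressed, insufficiency follows. If protein is absent, report sufficiency as unresolved, since absence could either cause the arrest or result from never reaching the expressing stage.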